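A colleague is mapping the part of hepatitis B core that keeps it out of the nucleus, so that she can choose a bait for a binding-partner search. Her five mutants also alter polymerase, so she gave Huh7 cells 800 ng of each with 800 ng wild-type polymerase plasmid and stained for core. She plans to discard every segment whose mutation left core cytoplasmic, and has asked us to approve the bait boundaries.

The boundaries should wait, because they depend on cytoplasmic calls made with a large dose of polymerase. Added polymerase tends to retain core in the cytoplasm, so a segment that matters could appear dispensable and be cut from the bait.

She should repeat the staining with 1,400 ng core plasmid and 200 ng polymerase, which puts the ratio below 1:5. A parallel set should have empty vector in place of polymerase. The limit is only a starting guide, and she can check it on a nuclear mutant with 0, 50, 100 and 200 ng at constant core and total DNA.

She also needs to survey wild type across several doses and times, since early or weak expression can make it nuclear. Each mutant should then share its control's dose, fixation time and antibody, and show comparable expression by Western blot.

After scoring about 500 positive cells per coded sample in three experiments and checking shifts by fractionation, she can draw the boundaries. A mutant counts as cytoplasmic only if it stays so without added polymerase.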